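Detergent gels are meant to identify amyloids, which usually give a smear that vanishes on boiling. I read that insisting on this misses the toughest ones. Some enter the gel only after boiling, probably because heat fragments huge assemblies.

Motor studies have a similar trap. Accepting only attached beads that trace clean circles discards real rotors with blurry tracks, and can lower the estimated speed. Both rules mistake the familiar appearance of a positive for a requirement.

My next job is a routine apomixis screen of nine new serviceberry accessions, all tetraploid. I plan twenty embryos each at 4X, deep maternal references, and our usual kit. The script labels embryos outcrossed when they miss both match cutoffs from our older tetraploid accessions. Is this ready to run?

My script also turns past appearances into a requirement, so its mistakes would gather in unfamiliar families. Low-matching clones would be my boil-resistant amyloids or blurry rotors, and I would underestimate apomixis. Only the logic carries over, and neither case tells me which shrub to doubt.

Apple gives me grounds for suspicion. There, some genotypes fail to match their own DNA well enough to escape an outcrossed label, despite sharing ploidy, depth and kit with normal ones. No cause is known. Before running, I'll add two independent 4X libraries from each mother. If serviceberry does this too, affected mothers should score below the pool. I'll withhold their families' labels until I have fitted cutoffs to those mothers' own replicates.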